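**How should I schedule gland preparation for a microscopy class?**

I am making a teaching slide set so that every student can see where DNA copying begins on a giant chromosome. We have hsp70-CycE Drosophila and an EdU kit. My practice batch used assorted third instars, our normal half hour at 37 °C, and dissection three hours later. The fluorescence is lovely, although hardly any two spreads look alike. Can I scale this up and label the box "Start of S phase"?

Each spread records the DNA that one nucleus was copying during its few minutes in EdU, so spreads match only if their nuclei started together. Yours probably did not. A 37 °C shock staggers the start, likely because cells emerge unevenly from a transcription shutdown, and younger larvae contribute their own endocycles.

Turn the bath down to **35 °C** and keep the 30 minutes. Entry then falls within about 20 minutes. Use larvae that are nearly ready to pupate, let them recover on the bench, and dissect 70–90 minutes after removing them from the heat. Give the glands 7–10 minutes in 4 µM EdU in PBS, then fix right away.

The evidence is qualitative, and the schedule comes from SuUR mutants kept at 18 °C, so rehearse it. Sample at ten-minute steps from 60 to 100 minutes, including unheated larvae of matching age. Make your class set at the first time when nearly all nuclei look early, with bright spots or paired stripes in open regions and dark compact bands.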